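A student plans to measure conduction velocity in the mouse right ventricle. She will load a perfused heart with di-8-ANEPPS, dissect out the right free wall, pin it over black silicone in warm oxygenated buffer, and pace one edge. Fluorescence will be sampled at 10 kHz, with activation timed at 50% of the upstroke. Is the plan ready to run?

The specimen is thin enough to see through, which raises the question of what lies behind it. A detector that cannot distinguish depths attributes background sources to the object in front. In intact mouse hearts paced from the left ventricle, light that probably comes from the septum often adds a slow second phase to right ventricular upstrokes. Half-amplitude times then run about 2 ms late, which calls for inspecting the traces and retiming by the derivative to roughly halve the error.

That explanation, however, requires a second stained tissue activating on its own schedule. Here the dissection has left the septum behind, and the wall rests on silicone, which produces no action potential. There is no underlying wavefront to mix in. The student can run the plan, but because the septal origin is only probable, she should confirm that her upstrokes rise uniformly before calculating velocity from her 50% crossings.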